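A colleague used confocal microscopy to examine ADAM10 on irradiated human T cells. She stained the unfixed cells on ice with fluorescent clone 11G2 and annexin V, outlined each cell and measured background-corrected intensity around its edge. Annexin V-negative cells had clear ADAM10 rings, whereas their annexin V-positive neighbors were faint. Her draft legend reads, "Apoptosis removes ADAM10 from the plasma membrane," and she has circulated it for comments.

The legend claims more than these images show. A microscope detects bound antibody just as a cytometer does, and 11G2 can barely stain apoptotic T cells even as their ADAM10-dependent shedding increases. The likely reason is that phosphatidylserine on the outer leaflet brings the disintegrin domain too near the membrane for 11G2 to bind. That explanation rests on inhibitor work and simplified simulations, so real loss remains possible. Longer exposures will not settle the question.

She should repeat the imaging with an antibody to a different extracellular epitope, keeping 11G2 in parallel and excluding leaky cells with a viability dye. Because the second antibody could also be obstructed, it needs validation against knockout cells and surface biotinylation of sorted live and apoptotic cells.

For each antibody, she should divide corrected edge intensity on apoptotic cells by that on live cells. A much lower ratio for 11G2 favors masking, and similarly reduced ratios favor removal. For now, her legend should say that 11G2 epitope accessibility decreases and that abundance is unknown.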